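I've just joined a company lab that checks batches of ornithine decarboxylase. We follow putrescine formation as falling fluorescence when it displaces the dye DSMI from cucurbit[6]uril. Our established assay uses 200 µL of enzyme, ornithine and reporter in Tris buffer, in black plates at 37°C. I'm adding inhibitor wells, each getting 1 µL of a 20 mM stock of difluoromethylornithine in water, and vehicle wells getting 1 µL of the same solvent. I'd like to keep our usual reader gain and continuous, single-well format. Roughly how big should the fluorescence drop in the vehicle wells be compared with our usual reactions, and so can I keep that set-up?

I'm adding 1 µL to 200 µL, so everything in the well is diluted by about half a percent. The inhibitor ends up at roughly 100 µM, while the vehicle wells receive only water. What I need to work out is whether that addition can change either the rate of putrescine formation or the way the reporter responds to it.

The solvent deserves a thought, because this readout depends on a binding equilibrium. An organic solvent might alter the dye's fluorescence or its binding, and added cations could compete for the portals of cucurbit[6]uril. But water brings neither. Tris and its salts are already part of the established assay, and this small dilution will not meaningfully move the pH or ionic strength. A microlitre at room temperature would cool the well by less than a tenth of a degree.

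Enzyme, ornithine, host and dye all fall to about 99.5% of their usual concentrations. Even if those effects add together, I expect a change of around a percent, comparable to ordinary pipetting scatter. The slightly deeper liquid is equally unimportant. The starting fluorescence and the final level should therefore sit where they normally do on the reader.

Could difluoromethylornithine itself displace the dye? It resembles ornithine, whose carboxylate makes it a much poorer guest than putrescine, and that discrimination is why the assay works. I wouldn't expect much binding, and the vehicle wells contain none of it anyway. Its inhibition develops with time, which continuous reading captures well. Inhibited wells should simply stay nearer the starting fluorescence, within the range I already measure.

I expect the vehicle wells to show essentially the same drop as our usual reactions, within about a percent or so, and I'm very sure of that. I'll keep the usual gain and the continuous, single-well format.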